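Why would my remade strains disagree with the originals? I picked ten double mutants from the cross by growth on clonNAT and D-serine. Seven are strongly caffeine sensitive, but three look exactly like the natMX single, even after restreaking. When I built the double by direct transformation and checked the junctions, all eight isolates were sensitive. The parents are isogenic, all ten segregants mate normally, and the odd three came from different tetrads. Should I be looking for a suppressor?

Probably not. My best bet is that the odd three are natMX singles that passed the D-serine selection, which can be less reliable than antibiotic selection. Your junction-checked doubles all agree, whereas the segregants were only genotyped by growth. Run the same junction PCR on all ten, plus a reaction for the wild-type allele, with both parents and water as controls.

If the three lack the deletion, discard them and check the plates. Assuming your marker is dsdAMX, cells without it can get through when the inoculum is heavy or when ammonium or rich medium reduces D-serine uptake. Spot dilute suspensions beside both parents on fresh D-serine medium without ammonium. If the natMX parent grows too, either the medium is wrong or that deletion itself gives resistance. Restreaking would not fix either problem. Even if both parents behave, keep confirming this locus by PCR until the plates have proved reliable on your segregants.

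If they carry both the deletion and the wild-type allele, suspect an extra copy of that chromosome, since disomes can mate normally. Pick other segregants, preferably from tetrads where both markers segregate 2:2.

Only if they are clean doubles would I chase a suppressor. One could have arisen in a parent despite the isogenic background, and three in ten would fit an unlinked modifier. Cross an odd segregant to a sensitive double of opposite mating type and look for 2:2 segregation of caffeine sensitivity. Meanwhile, carry on with the verified transformants.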